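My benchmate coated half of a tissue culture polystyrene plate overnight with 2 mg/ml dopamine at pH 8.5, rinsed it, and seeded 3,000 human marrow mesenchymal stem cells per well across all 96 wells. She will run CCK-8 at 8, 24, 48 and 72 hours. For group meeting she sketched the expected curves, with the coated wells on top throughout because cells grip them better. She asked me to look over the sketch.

The curves should probably cross. This plastic already supports growth, and polydopamine alone improves early attachment while slowing division. Draw the coated wells higher at 8 hours, then falling below the control over 24–72 hours. They should accumulate fewer cells, each normally active. The slowing depends on contact with the coating, and free polydopamine does not cause it.

Published results are mixed, so she should check. Divide coated by uncoated signal at each time, then divide each blank-corrected signal by a DNA-based cell count. A lower total with equal per-cell values means fewer cells.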